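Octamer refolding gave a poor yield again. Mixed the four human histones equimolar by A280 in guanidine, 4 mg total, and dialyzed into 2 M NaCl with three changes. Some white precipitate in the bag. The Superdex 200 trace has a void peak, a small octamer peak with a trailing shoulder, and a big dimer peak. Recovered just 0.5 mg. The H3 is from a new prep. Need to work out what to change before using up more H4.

I'd suspect the new H3, since leftover dimer suggests too little usable H3/H4. Most likely, nucleic acid inflated its A280. Run all four stocks on a Coomassie gel beside the old H3, if available, and check A260/A280. Near or above 1, repurify by ion exchange. If it's clean but faint, correct the amount.

Otherwise, H3 may be oxidized, which shows as dimers on a nonreducing gel, or incompletely unfolded. Give it an hour in 6 to 7 M guanidine with fresh 10 mM DTT, spin, then measure. Refold at 1 mg/ml with 5 mM mercaptoethanol and 1.2-fold H2A/H2B to suppress the shoulder, probably hexamer or tetramer.

Pilot with 0.5 mg total, which costs only about 0.1 mg of H4. If that fails, remake the H3. Keep the dimer fractions for assemblies.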